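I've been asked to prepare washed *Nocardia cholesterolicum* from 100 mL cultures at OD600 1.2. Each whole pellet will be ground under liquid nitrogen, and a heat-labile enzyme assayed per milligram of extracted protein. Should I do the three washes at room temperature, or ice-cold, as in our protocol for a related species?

A relative's cold washes make me pause, since handling that keeps one species dispersed can aggregate another. When this organism is prepared for electroporation, cold washing can give clumps and few transformants, probably because buried cells meet little DNA and an uneven pulse.

That harm needs a step in which intact cells must be reached individually, and my job has none. The entire pellet gets pulverised, clumps included. Activity is divided by extracted protein, so I don't depend on colony counts either.

Cold, meanwhile, helps preserve the enzyme. I'll follow the existing protocol: chill the buffer and rotor, wash three times ice-cold, then freeze and grind the pellet.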